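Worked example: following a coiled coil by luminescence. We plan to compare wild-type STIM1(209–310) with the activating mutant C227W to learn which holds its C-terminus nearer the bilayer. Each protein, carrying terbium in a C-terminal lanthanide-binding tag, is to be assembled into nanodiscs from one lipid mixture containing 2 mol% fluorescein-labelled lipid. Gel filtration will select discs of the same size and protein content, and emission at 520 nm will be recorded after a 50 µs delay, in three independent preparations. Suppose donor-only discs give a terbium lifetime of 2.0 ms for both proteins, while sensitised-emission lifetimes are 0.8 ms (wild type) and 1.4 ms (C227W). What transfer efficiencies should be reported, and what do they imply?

Report efficiencies of 60% for wild type and 30% for C227W, implying that wild type holds its C-terminus nearer the bilayer.

Sensitised emission decays with the lifetime of the transferring donor, because the delay removes directly excited fluorescein. Thus E = 1 − τDA/τD gives 1 − 0.8/2.0 = 0.60 and 1 − 1.4/2.0 = 0.30.

Could placing acceptors in the membrane create this difference? Their density affects transfer, but both proteins share the same lipid mixture, disc size and protein content. Donor-only lifetimes match, and terbium's essentially unpolarised emission makes orientation effects small. The lower efficiency therefore indicates that the activating mutation moves the C-terminus away from the membrane, consistent with coiled-coil extension.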